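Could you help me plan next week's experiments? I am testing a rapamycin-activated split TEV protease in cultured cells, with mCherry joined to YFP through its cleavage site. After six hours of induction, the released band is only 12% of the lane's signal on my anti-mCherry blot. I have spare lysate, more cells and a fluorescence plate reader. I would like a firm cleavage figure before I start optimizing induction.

Taking 12% at face value could have you repairing a switch that already cuts most of its substrate. Released mCherry sometimes blots many times more weakly than the intact fusion. Support for this comes from few experiments, so check it directly.

Start by blotting your spare lysate with anti-GFP, and compute cut/(cut + intact) for the YFP side. A much larger fraction points to missed mCherry. Then bypass transfer by measuring FRET in induced cells and in uncleaved and fully cleaved controls. Cleavage is (uncleaved − induced)/(uncleaved − fully cleaved). Optimize only if these measurements also come out low.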